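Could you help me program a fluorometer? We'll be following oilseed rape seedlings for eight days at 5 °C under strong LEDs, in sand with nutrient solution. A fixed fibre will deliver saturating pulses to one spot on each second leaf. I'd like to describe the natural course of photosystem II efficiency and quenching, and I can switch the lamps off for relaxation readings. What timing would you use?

What catches my eye is that all your information comes from tissue that the instrument keeps stimulating. Living systems respond to being tested, so tidy data may describe a state that the test produced. Pipettes in brain slices, for example, can undercount connections, possibly because their escaping contents dampen transmission.

Your fibre could similarly depress the one spot it sees, leading you to overestimate cold injury to the whole seedling.

In cold, brightly lit Arabidopsis, pulsing more often than hourly can cause substantial inhibition while barely adding to the light dose. The evidence is preliminary and the cause unknown, so for rape this is only a suspicion. Start at 60 minutes, with lamps-off periods of about two minutes, since longer ones reportedly stress Arabidopsis too. Pilot all eight days beside seedlings measured only before dawn, comparing Fv/Fm daily and daytime efficiency once at the finish. If the hourly spots come out lower, leave longer between readings.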